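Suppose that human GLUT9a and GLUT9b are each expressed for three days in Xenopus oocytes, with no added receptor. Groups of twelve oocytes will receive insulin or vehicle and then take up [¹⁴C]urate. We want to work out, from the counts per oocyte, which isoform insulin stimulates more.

The usual approach divides treated by untreated uptake in ND96, but that ratio depends on the buffer as well as the isoform. ND96 contains 2 mM K⁺, and in it GLUT9a's ratio is about one. Without K⁺ it is about three, and GLUT9a overtakes GLUT9b.

Each count combines background with GLUT9 transport. Subtract identically treated water-injected oocytes, leaving basal uptake B and insulin-treated uptake S. Then the fold change is F = S/B, and the increment is Δ = S − B = B(F − 1).

Two requirements follow. First, Δ vanishes when F is one, so the medium must let the response appear. For both isoforms, K⁺-free medium does that better than ND96.

Second, F alone does not determine Δ. The isoforms start from similar B in ND96, but without K⁺, GLUT9b's is nearly triple GLUT9a's. A smaller ratio can therefore still represent substantial extra urate.

So replace ND96's KCl with equimolar NaCl during both the 1 μM insulin treatment and the uptake. Report B, Δ and F for each isoform, naming the buffer beside the ranking.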